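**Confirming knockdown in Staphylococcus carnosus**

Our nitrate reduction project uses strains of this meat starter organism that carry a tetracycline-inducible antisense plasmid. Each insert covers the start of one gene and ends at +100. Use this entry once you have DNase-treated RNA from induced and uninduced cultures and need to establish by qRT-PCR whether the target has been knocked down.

1. Place the forward primer at +10 to +30 and the reverse within +160 to +200. This tests continuity across the binding site without amplifying antisense or plasmid, which lack the reverse site.
2. Never rely solely on downstream primers. RNA beyond the paired site can persist, making successful silencing look like failure.
3. Use random-primed cDNA, so one preparation serves every assay.
4. Also amplify +250 to +370 and report each position separately. Findings vary among labs, and this comparison checks whether loss is local in your strain.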